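Getting a substance ready for identification sometimes creates a different substance. When leaves are extracted without buffer, slight acidity turns a compound called arogenate into the amino acid phenylalanine, and the plant gets credit for the surplus.

Likewise, iron added to help certain enzymes can leave their delicate peroxide products rearranged, probably by splitting a bond between oxygen atoms. Researchers then identify something that their own assay made.

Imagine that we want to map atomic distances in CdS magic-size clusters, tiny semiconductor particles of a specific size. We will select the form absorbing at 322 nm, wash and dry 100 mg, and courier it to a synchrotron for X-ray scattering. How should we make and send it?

The clusters are our delicate compound, and cleanup is our acid or iron, though the chemistry is different. If cleanup yields larger crystals, the map will show too much size and order.

That can happen with the usual oleate coating, when some clusters become ordinary quantum dots during purification. We should build them with phenylacetate instead. The benefit is unexplained and laboratories' experiences are mixed, so we must check that washing and drying add no absorption at longer wavelengths.

We should also omit the ice pack. Even dry, our form can switch to one absorbing at 311 nm at 15 °C, returning at 50 °C. We should test which temperatures preserve it, maintain them through drying, transit and measurement, and confirm the 322 nm peak after scattering.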